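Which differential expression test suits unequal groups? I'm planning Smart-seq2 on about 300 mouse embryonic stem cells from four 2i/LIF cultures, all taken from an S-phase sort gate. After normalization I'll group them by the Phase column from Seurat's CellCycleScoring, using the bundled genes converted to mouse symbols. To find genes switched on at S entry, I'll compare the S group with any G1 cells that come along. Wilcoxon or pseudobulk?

Best answer: Before picking a test, look at how a cell joins your reference group. It gets in by failing to match signatures taken from a different system. A group defined that way can fill with cases that the signatures missed, and no statistical test will notice.

In your pipeline, "G1" just means two negative scores on human tumor markers. You might expect that for a quarter of a pure S-phase sample, but with these cells expect more than half. Species or cell-type mismatch is the suspected cause, and converting symbols wouldn't repair it. The few S calls sit below roughly 40% replication and the few G2/M calls above roughly 70%. Your "S entry" contrast would largely compare early S cells with other S cells, many of them further along.

To study entry, sort a real G1 group by DNA content. For changes within S, avoid borrowed progression markers, which transfer poorly, and sequence DNA and RNA from the same cells. Correct binned DNA counts against the G1 controls, calculate the percentage replicated, and keep cells between 10% and 90%. Then replace the two-group test with a generalized additive model of log expression against that percentage, retaining genes at a false discovery rate of 0.01–0.05 with TPM of at least 1 in at least 20% of cells.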